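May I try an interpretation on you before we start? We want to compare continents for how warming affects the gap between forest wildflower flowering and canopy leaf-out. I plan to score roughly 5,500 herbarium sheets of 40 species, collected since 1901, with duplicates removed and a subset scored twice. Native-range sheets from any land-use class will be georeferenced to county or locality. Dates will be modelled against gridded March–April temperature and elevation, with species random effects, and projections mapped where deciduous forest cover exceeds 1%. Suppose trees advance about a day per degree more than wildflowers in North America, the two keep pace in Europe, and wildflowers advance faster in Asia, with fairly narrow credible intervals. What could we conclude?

Each number begins with a plant that a collector chose. Some will have grown in towns or clearings, warmer than the grid suggests, and collection will often lag the start of flowering or leaf-out. Steady offsets of this kind alter intercepts. To produce a day per degree, they would have to vary strongly with temperature, differently for trees and wildflowers, and reverse between continents. That seems unlikely, and refitting without urban sheets would check it.

Georeferencing then discards local microclimate. This can flatten slopes, but county-level error is probably small beside the range of temperatures sampled, and it largely affects both groups alike.

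The regression finally pools differences between places with differences between years. Local adaptation could therefore make future responses differ in size from the fitted slopes, which separating site means from annual anomalies would help assess.

The supported conclusion is that, for these species, warmer springs go with a shorter interval between wildflower flowering and canopy leaf-out in North America, by about a day per degree, little change in Europe, and a longer interval in Asia. North American wildflowers thus appear most at risk of losing spring light. The maps are projections assuming those sensitivities persist, and effects on growth or reproduction remain unmeasured.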